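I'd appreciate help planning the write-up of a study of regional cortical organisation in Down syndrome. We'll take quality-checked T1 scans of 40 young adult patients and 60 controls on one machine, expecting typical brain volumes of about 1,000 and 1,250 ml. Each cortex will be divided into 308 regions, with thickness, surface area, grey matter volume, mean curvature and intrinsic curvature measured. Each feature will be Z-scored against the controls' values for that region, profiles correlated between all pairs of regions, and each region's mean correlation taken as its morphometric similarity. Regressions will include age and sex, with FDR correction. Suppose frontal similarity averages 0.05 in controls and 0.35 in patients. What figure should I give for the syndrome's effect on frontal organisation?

The raw difference is 0.30, but consider what scaling against controls does to brains that are 20% smaller. Nearly every patient region will have negative Z-scores for area and volume, probably by roughly one standard deviation or more, while thickness and curvature shift differently. This shared profile makes regions correlate even if their organisation is unchanged, and could plausibly produce the whole increase. Adjusting for age and sex won't remove it.

Z-score each feature across regions within each person, recompute similarity, and check sensitivity to total brain volume. Don't report 0.30 as an effect on frontal organisation; that figure must come from the reanalysis.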